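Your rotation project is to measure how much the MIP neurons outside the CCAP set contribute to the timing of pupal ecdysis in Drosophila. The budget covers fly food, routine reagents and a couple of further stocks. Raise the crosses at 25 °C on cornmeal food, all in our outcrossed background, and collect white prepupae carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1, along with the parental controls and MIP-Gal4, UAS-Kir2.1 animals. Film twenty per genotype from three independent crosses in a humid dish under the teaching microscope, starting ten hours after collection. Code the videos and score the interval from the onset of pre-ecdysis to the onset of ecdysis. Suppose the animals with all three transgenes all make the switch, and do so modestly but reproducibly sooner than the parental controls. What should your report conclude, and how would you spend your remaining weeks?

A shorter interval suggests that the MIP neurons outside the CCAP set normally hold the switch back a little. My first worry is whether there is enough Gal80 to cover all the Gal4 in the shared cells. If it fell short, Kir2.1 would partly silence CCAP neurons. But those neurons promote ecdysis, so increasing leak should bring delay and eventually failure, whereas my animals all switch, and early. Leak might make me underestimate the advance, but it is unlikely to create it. An underestimate matters, because the size of the contribution is the whole project. What do I have that shows protection is complete? Successful ecdysis shows only that enough CCAP function survives, and comparison with animals lacking Gal80 can show only that it helps. The MIP and CCAP promoters need not match in strength or onset. A small advance could therefore be the full effect, or a large one partly cancelled by leak, and more filming of these genotypes cannot distinguish them.

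I will report the difference in minutes as evidence of a restraining role, with its size provisional and possibly too low. In the remaining weeks I'll cross MIP-Gal4 with CCAP-Gal80 to UAS-GFP and stain ten-hour prepupae for CCAP, examining each abdominal segment beside a preparation without Gal80. GFP in CCAP-positive cells would reveal a leak. In that case I'll buy a Gal80 driven by another gene those cells express, such as a bursicon subunit, put it through the same staining, and measure the interval again.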